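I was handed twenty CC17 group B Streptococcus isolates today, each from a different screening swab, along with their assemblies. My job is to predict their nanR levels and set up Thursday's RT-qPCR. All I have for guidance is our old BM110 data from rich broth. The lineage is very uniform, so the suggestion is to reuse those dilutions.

I need to ask why we use BM110 at all. It transforms easily because it lacks SagCOH1II, the restriction-modification system found in roughly nine tenths of CC17. That system also methylates DNA just upstream of nanR and raises transcription. My baseline therefore behaves like a deletion mutant, and I should expect about eighteen of my twenty isolates to sit above it.

Today I will search the assemblies for intact copies and the upstream motif. Tomorrow I will digest genomic DNA with an enzyme that this methylation blocks. BM110 should be cut and carriers protected.

Knowing the direction does not give me dilutions, so I need a cDNA series from BM110 and one carrier. An F-fold rise would bring Cq forward by log2(F) cycles, assuming full efficiency. Both strains will go on every plate, and I will group normalized results by carriage, one value per isolate.

Natural CC17 noncarriers are barely characterized. If mine do not land near BM110, I will need another explanation.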